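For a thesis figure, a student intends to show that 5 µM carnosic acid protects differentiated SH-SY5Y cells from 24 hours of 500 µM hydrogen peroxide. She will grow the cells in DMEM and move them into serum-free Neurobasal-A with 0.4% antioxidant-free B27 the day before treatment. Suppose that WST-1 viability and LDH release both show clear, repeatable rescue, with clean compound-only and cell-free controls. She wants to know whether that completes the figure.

**1. When does this kind of assay overlook carnosic acid?**

It does so when differentiated SH-SY5Y cells meet the peroxide in DMEM with 1% serum. There, the same dose causes roughly half the viability loss seen in Neurobasal/B27, and carnosic acid scores negative even though N-acetylcysteine still protects. Anyone about to discard a compound on a DMEM result should first compare the two media at similar injury.

**2. Does her use of DMEM put her in that position?**

No. She uses it only to grow the cells. Treatment takes place in Neurobasal/B27, where carnosic acid's protection is detectable, and her supposed result is positive. Whatever explains the difference between the media, she has no negative to reconsider.

**3. How should she finish?**

For each readout, she should calculate percent protection as 100 × (carnosic acid with peroxide − peroxide only) / (vehicle without peroxide − peroxide only). This also works for LDH, because both differences change sign. She should plot the values with confidence intervals, name the medium and dose in the legend, and put the figure in her thesis.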